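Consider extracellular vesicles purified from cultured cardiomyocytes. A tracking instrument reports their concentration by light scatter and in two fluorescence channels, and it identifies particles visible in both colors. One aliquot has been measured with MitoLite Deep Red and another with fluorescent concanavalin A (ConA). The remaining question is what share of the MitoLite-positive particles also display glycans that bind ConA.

Most people would pipette both dyes in at once, reasoning that different targets mean independent labeling. To see what that assumes, consider how a count arises.

A particle registers only when its fluorescence exceeds a detection threshold. With scatter concentration S and fluorescent concentration F, the positive fraction is p = F/S. Independent labels would leave p unchanged, so retention, R = p(dual stain)/p(single stain), should be near one in each channel.

Simultaneous addition of ConA can push MitoLite's R almost to zero. A double positive must register in both channels, so that count collapses too. The dual-stained tube alone cannot distinguish this loss from true rarity. It follows that you need single stains matched for volume, dye concentration and exposure time.

The mechanism is unproven, but letting MitoLite label first preserves most of its count. Incubate 10 µL of vesicles with 1 µL of MitoLite in darkness at room temperature, provisionally for one hour. Add 1 µL of ConA without washing. At about two hours overall, dilute to 1 mL with PBS, measure, and calculate both retentions before dividing double positives by MitoLite positives.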